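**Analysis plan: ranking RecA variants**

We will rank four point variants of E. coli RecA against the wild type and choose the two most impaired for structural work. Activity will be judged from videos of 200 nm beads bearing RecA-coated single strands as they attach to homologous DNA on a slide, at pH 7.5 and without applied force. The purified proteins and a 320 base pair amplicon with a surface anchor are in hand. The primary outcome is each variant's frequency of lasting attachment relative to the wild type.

The amplicon will be replaced before any ranking data are collected. Even wild-type RecA scarcely reacts with short, blunt targets under these conditions, so every ratio would compare background with background.

We will instead anneal the 5′-anchored 320-nucleotide strand to a centered 240-nucleotide strand and gel-purify the hybrid. Both 40-nucleotide tails will complement the full-length invader.

Efficiency will be the number of tethers remaining after washing divided by encounters exceeding 200 ms. Because support for this design is limited, a pilot must first show wild-type efficiency of roughly 10–20%, with no more than a few percent in RecA-free, ADP and heterologous controls.

Relative activity will be (variant efficiency − background) / (wild-type efficiency − background), using the RecA-free value as background. We will report confidence intervals and treat unresolved variants as tied. Completed products, identified against a full-duplex motion standard, will be tallied separately, and release of beads attached to the outgoing strand will verify displacement.

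Since tails may permit initiation by annealing, we will not interpret the ranking as the ability to open intact duplex.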